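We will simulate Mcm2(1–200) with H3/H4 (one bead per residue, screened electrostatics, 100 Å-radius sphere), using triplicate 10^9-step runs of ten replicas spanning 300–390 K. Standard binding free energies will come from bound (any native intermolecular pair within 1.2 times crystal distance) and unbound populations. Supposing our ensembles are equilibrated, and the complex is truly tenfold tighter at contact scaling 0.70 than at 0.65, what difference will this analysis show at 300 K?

I'll start with the box. A sphere of 100 Å radius holds about 4 × 10⁻²¹ L, so one copy of each partner is roughly 0.4 mM. For a single pair, Kd is about 0.4 mM × P(unbound)/P(bound). Illustrative Kd values of 100 and 10 nM would leave unbound fractions of roughly 2.5 × 10⁻⁴ and 2.5 × 10⁻⁵. The bound fraction saturates, but the odds still change tenfold. Raw counts at 300 K could be sparse, so I would reweight across temperatures, drawing on the hotter replicas. Given equilibrated ensembles, this mainly affects precision.

Could the cutoff distort the comparison? Acidic Mcm2 can cling to basic histones without making any native contact, and those snapshots count as unbound. That could shift the absolute free energies appreciably. To change the difference, though, the misclassified states would need substantial weight that also varies with the scaling. States without native intermolecular contacts barely feel that parameter, so their weight is nearly the same at 0.65 and 0.70 and cancels. Meanwhile, a well-bound complex has many contacts and passes the criterion at any sensible cutoff. Marginal states should therefore contribute little to the difference.

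I expect the analysis to show binding more favourable at 0.70 by RT ln 10, about 1.4 kcal/mol (5.7 kJ/mol) at 300 K, within sampling error. The standard-state correction is identical for both and drops out.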